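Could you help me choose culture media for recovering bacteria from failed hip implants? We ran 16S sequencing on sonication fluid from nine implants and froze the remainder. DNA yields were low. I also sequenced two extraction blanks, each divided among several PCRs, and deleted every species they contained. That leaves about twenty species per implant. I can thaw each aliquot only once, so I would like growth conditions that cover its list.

Rebuild those lists before buying media. Reagent contaminants at about one copy per PCR or fewer land in tubes randomly, so many survive blank subtraction.

Restore the deleted counts and check whether your blank replicates share dominant contaminants. If so, use whichever is most abundant in each implant as that implant's benchmark. Plan cultures for species exceeding it. Species at 20–100% of it are only likely targets, and only if missing from every blank. Drop anything lower.

For low-load implants lacking a consistent benchmark, run replicate PCRs and target only recurring species that the controls cannot explain.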